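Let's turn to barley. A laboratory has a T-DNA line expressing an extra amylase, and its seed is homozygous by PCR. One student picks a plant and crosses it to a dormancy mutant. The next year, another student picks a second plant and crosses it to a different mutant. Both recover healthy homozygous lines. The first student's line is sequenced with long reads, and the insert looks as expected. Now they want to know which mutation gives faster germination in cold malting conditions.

Two different plants supplied that insert, and that should catch your ear. Homozygous by PCR means the insert is there and the empty site is gone. One plant could also carry a big duplication next door, and you would see the same bands. You might see equally healthy barley too, until you chill the grain. Then you would credit the dormancy mutation for something the duplication did.

So get long reads from both lines, from the generation you are malting, and assemble each locus by itself. Then look several hundred kilobases out on both sides, because a duplication longer than your reads can have perfectly ordinary borders. Divide local depth by the genome-wide median. Barley is diploid, so one is normal, one and a half suggests a heterozygous duplication, and two a homozygous one. Split reads show you the joins.

If you find something, ask whether germination segregates with it. Either way, repeat the key cross with an independent insertion. We have little evidence on how often relatives differ, and you find out about yours by examining each one.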